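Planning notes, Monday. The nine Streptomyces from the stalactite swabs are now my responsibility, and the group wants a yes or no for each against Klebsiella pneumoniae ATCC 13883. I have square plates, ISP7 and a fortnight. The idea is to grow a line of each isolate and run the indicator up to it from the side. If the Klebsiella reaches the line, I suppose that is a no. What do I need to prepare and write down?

The pairing of this Klebsiella strain with cave Streptomyces on ISP7 is what should catch my eye. With some such isolates it grows close to the producer and is partly or completely inhibited farther off. My proposed "no" would mislabel them. The cause is unknown: the compound might work better once diluted, or the producer might protect its nearest neighbours. I need the same reading in either case.

First I'll put one central line of each isolate on its own ISP7 plate. A tenth plate gets an inactive isolate, since I need normal growth on the same agar to recognize thinning. All ten go to 28°C for 7 days.

The evening before they are ready, I'll start the indicator on LB agar at 37°C. Next day I'll suspend several similar colonies in LB broth and adjust to an OD625 of 0.08–0.13, or 0.5 McFarland. I'll swab at right angles to each producer, leave 2 cm between streaks, and incubate overnight at 37°C.

The reading deserves most of my time. With the control next to the test plate, I'll follow each streak from the producer to its far tip, however healthy the first few millimetres look. Each affected stretch gets a starting distance, an ending distance and a description as either no growth or impaired growth. Where there is just one zone beginning at the producer, the usual gap width will do.

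For a streak I can't call, I'll set up replicates and the control again, swabbing some inward and some outward. Suppression at a repeatable distance with an even control means activity. A patch that moves with the stroke, turns up on the control or vanishes on repetition means I must correct my swabbing or plates and test again.

The group will get a yes for every isolate that inhibits any part of the streak, including those the Klebsiella grows right up to.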